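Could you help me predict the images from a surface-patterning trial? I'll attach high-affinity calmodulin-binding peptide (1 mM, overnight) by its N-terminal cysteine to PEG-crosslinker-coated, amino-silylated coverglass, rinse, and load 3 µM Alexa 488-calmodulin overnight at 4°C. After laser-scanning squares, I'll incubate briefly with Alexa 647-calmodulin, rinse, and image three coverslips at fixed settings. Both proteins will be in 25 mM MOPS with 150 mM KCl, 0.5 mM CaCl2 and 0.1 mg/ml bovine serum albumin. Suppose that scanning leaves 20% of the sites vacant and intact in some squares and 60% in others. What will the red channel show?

Filling vacant sites with a second labelled protein relies on a surface that resists adsorption, ligands that remain accessible, and a first protein that stays bound during the incubation. These are familiar properties of biotin-streptavidin layers on passivated glass, and the question is whether this calmodulin surface shares them.

Nonspecific adsorption deserves consideration because calmodulin and Alexa 647 are negatively charged, while unreacted surface amines are positive. However, the PEG layer covers the glass, 150 mM KCl screens electrostatic attraction, and the surface has already spent a night with albumin and calmodulin. To obscure the pattern, adsorption during a brief incubation would have to overwhelm high-affinity binding to a fifth of the peptide sites and survive rinsing. That is unlikely. A modest background is more plausible, and it can be measured in the unscanned surroundings.

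Exchange with the green calmodulin could also reduce contrast, since this complex depends on calcium. The 0.5 mM CaCl2 is ample to keep calmodulin saturated, however, and a high-affinity peptide complex should exchange only a small fraction during a brief incubation. Erasing the pattern would require most occupied sites to turn over. The same calcium supports binding at the vacancies, which are intact and were accessible enough to hold calmodulin before scanning.

The red channel should therefore show bright squares on a dimmer background, with the 60% squares clearly brighter than the 20% squares. After subtraction of the unscanned background, their intensities should be in a ratio of roughly three to one, assuming an unsaturated detector. The raw ratio will be smaller because both include background. Keeping calcium in the rinses and imaging buffer will preserve the pattern.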